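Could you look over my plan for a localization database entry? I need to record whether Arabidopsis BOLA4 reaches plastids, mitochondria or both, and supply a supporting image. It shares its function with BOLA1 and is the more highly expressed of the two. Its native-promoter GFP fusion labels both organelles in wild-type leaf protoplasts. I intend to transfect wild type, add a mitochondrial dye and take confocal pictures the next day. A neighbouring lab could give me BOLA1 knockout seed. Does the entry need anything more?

Your wild-type experiment is enough. Extra conditions are needed when a weakly expressed protein seems to be missing from a compartment while a more abundant, redundant paralog is present. That is the position of BOLA1, whose native-promoter fusion becomes visible in protoplast mitochondria once BOLA4 is knocked out.

You are working on the abundant partner, and its fusion already labels both organelles you are asking about. There is no blank compartment for a knockout or a stronger promoter to fill in.

Transfect the native-promoter construct into wild-type protoplasts and wait 24 hours. Stain with 200 nM MitoTracker Orange for 3 minutes, then wash twice. Use stained cells without the construct to set the background threshold. Compare GFP with the dye and with chlorophyll fluorescence in single confocal sections, so that organelles lying above one another do not look coincident, and note the fraction of cells positive for each organelle.

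You can leave the seed with your neighbours. Enter BOLA4 as plastidial and mitochondrial, citing a native-promoter GFP fusion in wild-type leaf protoplasts.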